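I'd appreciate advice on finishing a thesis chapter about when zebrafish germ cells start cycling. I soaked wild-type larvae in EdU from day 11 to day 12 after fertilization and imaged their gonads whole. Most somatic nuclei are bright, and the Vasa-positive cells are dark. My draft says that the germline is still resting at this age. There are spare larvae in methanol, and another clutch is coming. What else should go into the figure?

Calling these cells resting could put a pause in your thesis that the fish never take. Larval germ cells can increase in number without labeling in an EdU bath. Poor incorporation is suspected but unproven, and your bright somatic nuclei show only that the assay works in soma.

Build the figure around phospho-histone H3 (pHH3), a mark the cells make themselves.

1. Rehydrate your spare larvae, permeabilize with proteinase K, and block.
2. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
3. Develop pHH3 with an HRP secondary and fluorescent tyramide, titrated against a no-primary control. Add a fluorescent secondary for Vasa at 1:500, plus DAPI.
4. Collect optical sections at most 5 µm apart. Include germ cells whose whole nucleus stains, since counting only metaphases and anaphases discards prophase cells.
5. Plot the percentage of germ cells positive in each gonad. This may include G2 cells, so do not call it a division rate.

Not every lab sees this EdU problem. Test your own case by counting germ cells in the new clutch on days 8, 10, 12 and 14. Growth across your labeling window would mean that EdU missed it.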